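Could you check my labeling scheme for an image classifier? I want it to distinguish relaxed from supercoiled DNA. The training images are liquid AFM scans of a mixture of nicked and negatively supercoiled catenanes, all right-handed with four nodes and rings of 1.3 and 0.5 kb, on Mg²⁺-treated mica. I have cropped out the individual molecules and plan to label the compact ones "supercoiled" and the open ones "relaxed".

Those labels may be largely reversed. Small supercoiled DNA sheds most of its self-crossings on this surface. The right-handed link adds positive writhe, folding a nicked large ring into a cluster, whereas negative supercoiling works against that fold.

Take your labels from separately prepared, gel-verified nicked and supercoiled samples, and retain untraceable crops. Scan unlinked plasmids in both states under identical conditions. If the supercoiled plasmids show few crossings, expect more clusters among nicked catenanes. Support comes from a single geometry, so confirm the trend in your pure samples before training.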